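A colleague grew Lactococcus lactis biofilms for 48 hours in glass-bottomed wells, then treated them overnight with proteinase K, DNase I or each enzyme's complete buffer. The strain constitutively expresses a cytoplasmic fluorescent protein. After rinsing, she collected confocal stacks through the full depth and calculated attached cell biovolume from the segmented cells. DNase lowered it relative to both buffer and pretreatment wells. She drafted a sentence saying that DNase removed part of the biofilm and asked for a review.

Her reading is sound. Digestion experiments become hard to interpret when crystal violet stands in for biomass, because its absorbance reflects both the amount retained and the dye bound per unit of it. A layer that protease has loosened may stay attached and stain more heavily. Here, however, she measured the volume occupied by cells carrying their own internal label. Dye uptake by the matrix plays no part, and wider gaps between cells do not count as cell volume.

She can finish the analysis in the usual way. For each independent culture, she should average the fields within each well, divide treated biovolume by the matching buffer value, and report the mean ratio with its confidence interval. The percent reduction is 100 × (1 − ratio). The same calculation applies to proteinase K.

Because the DNase wells also fell below their starting biovolume, the word "removed" is justified. The sentence can stand, and she can add that the result supports a role for extracellular DNA in keeping this strain attached.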